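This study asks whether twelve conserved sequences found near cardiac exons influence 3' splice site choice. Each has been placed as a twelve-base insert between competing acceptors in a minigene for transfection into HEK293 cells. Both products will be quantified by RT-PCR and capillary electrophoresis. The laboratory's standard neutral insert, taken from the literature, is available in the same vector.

The baseline will come from eight unrelated twelve-base controls. The standard insert alone is insufficient because selection against exonic motifs leaves intronic elements unchecked. If it suppresses the intron-proximal acceptor, true suppressors will appear inactive and inert candidates will resemble enhancers.

All controls, including the standard insert, will be searched with their cloning junctions for exonic enhancers, exonic silencers and every member of each conserved intronic motif family. Because activity can occur without a recognized motif, each will also be transfected in triplicate.

The outcome will be distal / (distal + proximal). A control will be reclassified only if it contains a motif and shifts splicing as predicted. We will report these decisions and display unexplained outliers.

Candidates will be compared with the mean of the retained controls by t test at p below 0.01, then with the most suppressive retained control. Effect sizes will be judged against variation among control sequences. Resemblance to the standard insert alone will leave a candidate unresolved. Conclusions will apply to this reporter in these cells.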